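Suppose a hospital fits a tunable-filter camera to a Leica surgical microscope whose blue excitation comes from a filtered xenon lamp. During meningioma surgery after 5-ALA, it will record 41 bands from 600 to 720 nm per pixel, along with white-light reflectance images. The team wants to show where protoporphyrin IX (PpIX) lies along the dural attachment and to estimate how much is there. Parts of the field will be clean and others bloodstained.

**Question 1. What model should be fitted to each pixel, and why?**

Use least squares with

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

where PpIX(λ) is a reference spectrum and the Pₖ are photoproduct spectra. Permit both positive and negative b₁. Although autofluorescence declines across this range, the recorded background can climb on the Zeiss Pentero with Blue 400, and the same allowance costs little on any filtered-lamp microscope. A model unable to climb would miss such a background, probably inflating the errors and shrinking weak PpIX estimates. To compare candidate backgrounds, record PpIX-free blanks that include glints, add a weak PpIX spectrum numerically, and see which model returns it best.

**Question 2. Which pixels should be colored?**

Color those whose signal exceeds their own uncertainty. Blood changes the detection limit so much that a cutoff suited to clean dura would be wrong for a stained patch beside it.

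Put the model's p component spectra in the columns of a matrix A. Calculate s² as the residual sum of squares divided by 41 − p, and then the covariance s²(AᵀA)⁻¹. Multiply the square root of the diagonal entry for a by the two-sided 99.99% Student's t value for 41 − p degrees of freedom. This gives the half-width h. Opacity is 1 − h/a if a exceeds h, and zero if it does not. Near the limit, expect about half of the pixels that contain PpIX to remain invisible.

**Question 3. How does the team obtain concentrations?**

Take the white-light reflectances Rx at 465–485 nm and Rm at 625–645 nm. Form the factor Rx·Rm^−0.7, restrict it to 0.2–10, and divide a by it. Calibrate both this correction and the concentration scale on the Leica with known phantoms. The correction improves amounts without improving detection, so report concentrations where a exceeds h and label the remaining dura "not detected."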